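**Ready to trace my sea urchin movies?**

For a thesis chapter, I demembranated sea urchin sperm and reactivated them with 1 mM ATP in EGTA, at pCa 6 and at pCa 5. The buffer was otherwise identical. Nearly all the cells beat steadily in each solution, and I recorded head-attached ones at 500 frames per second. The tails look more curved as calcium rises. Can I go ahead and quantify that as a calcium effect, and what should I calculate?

**Best answer:** Nearly all your cells beat steadily at your highest calcium level, which shows that the recipe suits this comparison. ATP needs lowering when calcium samples reactivate poorly while EGTA controls still move, as can happen in zebrafish well below 1 mM. Your preparation shows no such loss, so keep the recipe and use the movies you have.

For each flagellum, digitize five or more frames spread over a complete cycle. Calculate the tangent angle θ at regular distances s from the base, combine the frames, and fit θ(s) = κs + b. The absolute slope, |κ|, expresses the overall bias in bending. It uses the whole trace, so it can pick up changes that a curvature ratio at a single point misses. The residuals should wave symmetrically around the line, and a skew suggests fitting sections of the tail individually.

Plot |κ| for the three solutions, with animals as your replicates, and list frequency and percentage motile alongside. A consistent rise can be reported as calcium increasing asymmetry under your reactivation conditions.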